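A hasty reader of an autophagy assay takes more fluorescent spots to mean a better measurement. The spots accumulate when a drug halts cellular recycling, but long exposures can alter counts even in mutants that cannot recycle this way, possibly through unrelated disturbances. Exposure must be kept short enough that the mutant stays unchanged.

Similarly, a large drop in dendritic calcium under T-type channel blockers looks like a large role for those channels. The blockers also shrink the voltage spike, probably reducing entry through other channels, so voltage must be checked too. In both cases, a bigger effect may include more of something unintended.

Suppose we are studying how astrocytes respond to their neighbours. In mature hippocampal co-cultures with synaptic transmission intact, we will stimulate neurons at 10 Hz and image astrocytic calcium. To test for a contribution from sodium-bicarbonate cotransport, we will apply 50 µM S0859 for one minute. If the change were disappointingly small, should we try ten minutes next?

Extending treatment gives every action of a drug more time, and the readout pools them all. Astrocytic calcium is our spot count, while neuronal activity, like the dendritic spike, is an input assumed constant. Disinhibited neurons would probably enlarge the glial signal, suggesting falsely that transport normally dampens it.

At 50 µM, S0859 can abolish postsynaptic GABA-A responses, with onset in roughly two to four minutes, while sparing glutamatergic currents. Unlike the autophagy assay, this one has no established safe window. Try transporter knockdown next, confirming impaired pH recovery. If you also extend the drug exposure, measure isoguvacine-evoked conductance in neurons at that exact duration, with tetrodotoxin present. Attribute the glial change to cotransport only if receptor block is excluded and the knockdown agrees.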